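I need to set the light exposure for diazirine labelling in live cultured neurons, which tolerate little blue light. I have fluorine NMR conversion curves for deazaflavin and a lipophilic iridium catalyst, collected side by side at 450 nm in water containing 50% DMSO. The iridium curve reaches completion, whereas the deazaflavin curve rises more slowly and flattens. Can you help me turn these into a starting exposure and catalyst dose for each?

Fitting those curves as they stand would probably prescribe too much light or catalyst for deazaflavin, or rule it out unfairly. It decays faster when illuminated in DMSO, which it converts to dimethyl sulfone, so the flattening may reflect a loss caused by your test solvent. The size of this effect is too poorly known to apply a correction factor.

Collect a new curve. Combine 980 µL of phosphate-buffered saline at pH 7.4 with 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin, letting those two stocks supply the only DMSO. Purge with argon for 10 minutes and expose separate vials for 1, 2, 5 and 15 minutes. Measure conversion against a dark vial as before. To check the old plateau, see whether deazaflavin's absorption fades on irradiation in the original mixture.

Use the buffer curve to choose a range of exposures, then refine it by labelling protein in air. Include 10 mM glutathione, which can cut deazaflavin's conversion by about half. Test both catalysts for toxicity in your neurons before fixing doses, as cell-permeable iridium may be considerably more toxic.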